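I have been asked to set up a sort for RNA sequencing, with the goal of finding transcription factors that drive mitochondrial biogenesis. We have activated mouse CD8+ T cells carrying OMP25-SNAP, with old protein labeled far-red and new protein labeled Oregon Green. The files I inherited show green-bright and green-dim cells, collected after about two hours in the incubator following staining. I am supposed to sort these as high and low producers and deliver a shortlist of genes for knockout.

My shortlist will only be useful if those gates reflect production. Nearly all such cells label at first, and two warm hours let a subset lose its green signal through autophagy. I could end up choosing turnover genes and calling them biogenesis genes.

Before booking sequencing, I need a reading with no warm rest. I'll label at 5 µM for 30 minutes at 37°C, do three cold washes with five-minute spins at 4°C, and run the cells at once from ice. They must stand well above freshly blocked and tag-negative controls.

I'll also put aliquots directly into 20 nM bafilomycin A or vehicle at 37°C for 30, 60 and 120 minutes. For each division and old-label gate, I'll calculate S(t), the median minus the time-matched tag-negative median, and then retention, S(t)/S(0).

If the dim group appears only with warming and bafilomycin shrinks it, the inherited gates report clearance. I'll then sort chilled cells on their initial signal, provided it varies enough. Even that reflects some earlier turnover. Cold holding is an untested precaution, so I'll reread leftover cells after sorting.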